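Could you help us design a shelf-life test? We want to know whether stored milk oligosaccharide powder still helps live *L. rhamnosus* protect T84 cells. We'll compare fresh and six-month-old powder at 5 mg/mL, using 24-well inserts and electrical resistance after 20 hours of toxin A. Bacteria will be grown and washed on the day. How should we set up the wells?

Start with the fact that your powder's activity is reported by an organism that keeps dividing overnight. An assay like that can lose its sensitivity when seeded generously, because the population fills the well whether or not the supplement is any good. This probably contributes to the loss of synergy at high doses, though it isn't the full explanation.

With a heavy inoculum, fresh and spoiled powder could give equally poor protection. You might read that agreement as evidence of stability.

So establish the inoculum with fresh powder first. Expect the best response near 10⁵ cfu/mL and none above 10⁷, but locate it yourself with tenfold dilutions from 10⁸ down to 10³. Challenge them all with toxin, with and without powder, and include powder alone. Keep a dose in the running even if its medium reaches pH 5, as protective cultures do. Equally, give no credit for high resistance without toxin, which excessive doses also allow. Pick the inoculum with the greatest protection beyond the two separate effects combined, confirm it, and compare your powders there.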